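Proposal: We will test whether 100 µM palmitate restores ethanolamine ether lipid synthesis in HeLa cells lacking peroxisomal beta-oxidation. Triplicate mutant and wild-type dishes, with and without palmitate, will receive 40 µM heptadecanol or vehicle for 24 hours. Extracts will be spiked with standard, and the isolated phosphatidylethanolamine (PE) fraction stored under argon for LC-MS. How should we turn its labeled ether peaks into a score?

Review: The obvious score is a sum, and a sum understates a response whenever some of its terms stay still or move the other way. Seedlings moved onto the herbicide fluridone, for instance, branch more on old root and less on new root, so the total can look unchanged.

In these mutants, the term that stays still would be ether phosphatidylcholine (PC), whose labeling remains low under palmitate while ether PE recovers almost fully. But PC has to be in the sample to dilute anything, and the applicants will inject only the PE fraction, whose labeled ether species are expected to move together.

I therefore recommend the ordinary sum. Add the labeled ether peaks, normalize to the standard and protein, subtract the value without heptadecanol, and compare the groups.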